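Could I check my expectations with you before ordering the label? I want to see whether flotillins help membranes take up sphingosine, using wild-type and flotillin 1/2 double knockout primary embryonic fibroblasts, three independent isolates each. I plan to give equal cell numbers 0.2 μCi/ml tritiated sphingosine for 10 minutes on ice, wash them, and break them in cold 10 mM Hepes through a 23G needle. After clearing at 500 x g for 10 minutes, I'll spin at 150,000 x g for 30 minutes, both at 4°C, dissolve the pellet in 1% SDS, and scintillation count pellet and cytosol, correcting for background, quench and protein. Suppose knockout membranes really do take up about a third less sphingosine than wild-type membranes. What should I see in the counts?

Sphingosine is a greasy, single-chain lipid that enters membranes without needing vesicle traffic, so it can load on ice while endocytosis is essentially stopped. Your slow spin removes nuclei and unbroken cells, and the fast spin collects the remaining membranes along with their label. Pellet counts per milligram of protein should therefore track how much those membranes took up and held.

The counter only sees tritium, though, so could you be comparing metabolites? Cells do turn sphingosine into ceramide and sphingosine-1-phosphate, and in a long, warm incubation that would matter. To create or hide a one-third difference here, they would have to convert a substantial share of the tracer, do so differently in the two genotypes, and thereby change how much label stays in the pellet. Ten minutes on ice leaves little opportunity, with the enzymes running roughly tenfold or more below their usual rates, and the processing stays cold too. Any ceramide that did form would remain in the membranes and still be counted as label taken up. I'm comfortable reading these counts as sphingosine uptake.

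So you should see knockout pellets at about two thirds of the wild-type value after your corrections. If wild type gave 30,000 dpm per milligram, purely as an illustration, the knockouts would give about 20,000. The cytosol should hold much less total label than the pellet in both genotypes. I wouldn't expect it to gain the missing third, because sphingosine that the cells never took up leaves with the labelling medium and washes.

Treat each isolate as one replicate, giving three per genotype. If isolates agree to within roughly 10%, the drop should be easy to see. Go ahead and order the label.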